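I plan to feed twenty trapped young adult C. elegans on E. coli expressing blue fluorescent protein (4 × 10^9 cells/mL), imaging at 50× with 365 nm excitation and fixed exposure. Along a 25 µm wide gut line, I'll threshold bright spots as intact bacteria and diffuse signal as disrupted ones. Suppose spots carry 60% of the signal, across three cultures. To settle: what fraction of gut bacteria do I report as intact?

Turning 60% of the light into 60% of the bacteria requires that the light be bacterial, and that a cell contribute equally whether intact or broken.

My main concern is that the worm's gut granules fluoresce strongly blue under 365 nm excitation, even in young adults. They are bright spots of roughly bacterial size, and a 25 µm line takes in the intestinal cells containing them as well as the much narrower lumen. Your threshold will count them as intact bacteria. They could easily rival or exceed the BFP signal. Taking a ratio doesn't cancel this, because they add preferentially to the spots. For illustration, if granules supplied 40 of your 100 signal units, the bacterial spot share would be 20 out of 60, or 33%. Fixed exposure and three cultures would simply reproduce the error.

Brightness per cell also differs between your two classes. Released BFP is diluted, exposed to acid and proteases, and absorbed, so disrupted cells are undercounted. Conversely, packed or out-of-focus intact cells can look diffuse. There is no reason for these errors to balance.

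You can't report an intact fraction from these data, and 60% probably overstates the spots' share of bacterial fluorescence. Image matched worms fed unlabelled E. coli at identical settings, where I expect you will see many of the same spots. Then switch to a red reporter, restrict measurement to the lumen, and subtract the unlabelled background. Report the result as the punctate fraction of luminal fluorescence, unless you calibrate it against cell counts.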